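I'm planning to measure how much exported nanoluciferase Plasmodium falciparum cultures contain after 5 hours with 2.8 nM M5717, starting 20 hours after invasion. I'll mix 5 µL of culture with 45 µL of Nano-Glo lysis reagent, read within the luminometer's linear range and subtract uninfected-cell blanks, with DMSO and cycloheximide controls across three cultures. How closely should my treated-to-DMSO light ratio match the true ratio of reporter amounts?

The light should scale with the amount of nanoluciferase, since you're in the linear range and both arms bring the same red cells, and therefore the same haemoglobin absorption, into the same reagent. The one chemical difference is the drug, so could carried-over M5717 dim the enzyme itself? Your tenfold dilution leaves 0.28 nM in the well, competing with substrate at micromolar levels. To matter, it would have to inhibit nanoluciferase with roughly nanomolar potency or better. M5717 acts on parasite elongation factor 2, an unrelated protein, and incidental luciferase inhibition usually takes concentrations thousands of times higher, so I'd let that go.

What remains is mostly the scatter from pipetting 5 µL of cells that tend to settle. Lysis releases reporter from every compartment, including whatever was made before treatment, so even the cycloheximide wells will retain signal, but that is real reporter being correctly counted.

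Your blank-subtracted ratio should match the true ratio of total reporter closely, to within roughly 10% with well-mixed samples, and without appreciable bias from the drug.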